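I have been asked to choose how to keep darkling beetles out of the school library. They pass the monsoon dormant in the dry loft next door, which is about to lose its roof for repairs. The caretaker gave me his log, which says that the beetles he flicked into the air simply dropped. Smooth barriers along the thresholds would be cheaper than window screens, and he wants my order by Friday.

Barriers alone make sense only if these beetles cannot fly, and the log cannot establish that. Dormant fliers may do nothing when tossed, yet take off once their shelter gets wet.

Before ordering, I will half submerge an earthen tile in a tray, leaving water on every side, and set about 20 randomly picked beetles on its damp top. They should want somewhere dry, and flying will be their way out. If they take off, I will include screens. If they stay, I will try another escape stimulus before trusting barriers alone.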